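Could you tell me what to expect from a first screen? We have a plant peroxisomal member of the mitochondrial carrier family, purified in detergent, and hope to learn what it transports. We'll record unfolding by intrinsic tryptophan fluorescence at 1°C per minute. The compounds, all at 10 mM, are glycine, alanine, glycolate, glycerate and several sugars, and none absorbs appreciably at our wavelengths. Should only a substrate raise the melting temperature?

People usually ask first about optical interference, but your compounds don't absorb where it would matter. I'd look instead at the assumption that whatever affects a protein has been recognised by it. Some additives act on many proteins alike, and with only one protein in the experiment they look just like true partners. Your screen could therefore return too many hits. Because glycine features in peroxisomal photorespiration, a small glycine shift would be especially easy to believe, and you might announce a glycine transporter that isn't one.

I wouldn't be surprised by small rises with both glycine and alanine. In carriers from mitochondria, purified in detergent, 10 mM can give roughly 0.5 to 1°C regardless of what the protein carries. That observation rests on few proteins and remains unexplained, so treat it as a possibility for yours, with the size uncertain. Seeing the same pair in every preparation, with everything else flat, would still leave recognition unproven.

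Obtain several family members with established, unrelated substrates, such as the ADP/ATP, phosphate and oxoglutarate carriers. Put them in your buffer, detergent and lipid if they tolerate it, and test each hit on them and on your protein at 10 and 50 mM. Measure each shift from that protein's own blank. A nonspecific stabiliser should show up across the set. Take to transport assays the compounds that raise your protein's melting temperature while the rest stay within error.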